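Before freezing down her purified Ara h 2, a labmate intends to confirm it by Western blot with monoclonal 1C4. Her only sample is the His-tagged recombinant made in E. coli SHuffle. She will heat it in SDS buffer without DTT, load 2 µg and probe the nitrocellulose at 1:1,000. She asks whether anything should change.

Leaving out DTT causes trouble when 1C4 is used on natural Ara h 2 purified from roasted peanuts. That material goes undetected unless reduced, even while a recombinant control gives a band.

Her only sample, however, is the tagged E. coli recombinant, which 1C4 detects with or without reduction. She isn't using its band to vouch for any peanut-derived protein, so she needs neither DTT nor an extra comparison lane. She should go ahead as written and take a band at her construct's expected size as confirmation.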